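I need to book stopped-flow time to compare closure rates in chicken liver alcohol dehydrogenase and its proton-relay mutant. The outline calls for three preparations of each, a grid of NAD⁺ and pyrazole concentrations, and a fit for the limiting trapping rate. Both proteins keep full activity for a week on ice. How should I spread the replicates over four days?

Enzyme ageing is the obvious worry, but a week's stability covers the booking. What bothers me more is that every replicate uses one indirect readout, which my variable might itself disturb. That kind of error repeats faithfully. When an electric field reorients a liquid crystal, it also shifts a Raman microscope's focus, and collecting more spectra won't separate the two effects.

Here the mutation could slow proton loss from bound pyrazole. I don't know that it does in the chicken enzyme, but I could spend four days obtaining a very precise underestimate of closure.

Even the top of my concentration grid can't speed up a first-order reaction that follows binding. Day one therefore goes to comparing pyrazole, caprate and trifluoroethanol on both proteins by tryptophan fluorescence, starting trifluoroethanol at 4–30 mM. A step upstream of trapping has to have identical constants with each. If the traps agree, pyrazole can stay; otherwise I take the fastest. Each remaining day gets one mutant and one wild-type preparation with that trap, and I will extract closure by global fitting.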